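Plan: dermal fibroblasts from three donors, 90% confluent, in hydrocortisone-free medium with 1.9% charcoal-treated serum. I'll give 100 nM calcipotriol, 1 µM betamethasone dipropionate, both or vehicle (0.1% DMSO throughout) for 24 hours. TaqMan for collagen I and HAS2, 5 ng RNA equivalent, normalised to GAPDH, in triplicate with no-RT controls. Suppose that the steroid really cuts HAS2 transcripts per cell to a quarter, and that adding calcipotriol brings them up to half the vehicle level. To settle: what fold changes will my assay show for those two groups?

GAPDH is the only reference, so any drug effect on it would carry into the HAS2 ratios. To erase the fourfold drop, however, the steroid would have to cut GAPDH fourfold, and to fake the rescue, calcipotriol would have to halve it. Neither is likely in 24 hours in near-confluent, low-serum fibroblasts with matched DMSO. A drift of roughly 20% would only move 0.25 to about 0.21 or 0.31, and the fixed RNA input would expose a large shift in the raw GAPDH Ct values.

Expect about 0.25 of vehicle with steroid (ΔΔCt +2) and 0.5 with the combination (ΔΔCt +1), a twofold partial rescue by calcipotriol.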